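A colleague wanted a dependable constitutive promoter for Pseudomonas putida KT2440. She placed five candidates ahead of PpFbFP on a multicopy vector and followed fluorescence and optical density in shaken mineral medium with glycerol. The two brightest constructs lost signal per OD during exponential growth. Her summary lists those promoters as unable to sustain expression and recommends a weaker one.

The two rejections are premature. In E. coli on minimal medium, and particularly on glycerol, abundant PpFbFP can give a sinking signal even though its promoter is steady. Protein breakdown contributes, and insufficient flavin might. Whether P. putida does the same is uncertain, but her brightest constructs are where I would expect it.

She should reclone the candidates with iLOV and, separately, with GFP, keeping the vector and strain, then grow them side by side with ample air in the same medium. iLOV is the better starting choice, but it also has to pass this check in a new species.

For each culture, she should subtract the fluorescence/OD of empty-vector cells to get c. During exponential growth, the time slopes of ln(OD) and ln(c) give μ and s, and c(μ + s) gives net output.

A promoter deserves rejection for fading only if its GFP version fades too. If GFP stays level, the candidate stays on the list, and equal-biomass Western blots at three exponential-phase times can show whether PpFbFP protein is declining or merely dark.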